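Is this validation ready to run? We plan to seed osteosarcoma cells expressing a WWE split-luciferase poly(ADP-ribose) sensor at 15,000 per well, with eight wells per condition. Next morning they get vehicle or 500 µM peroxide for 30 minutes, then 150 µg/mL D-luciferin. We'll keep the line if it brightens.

**Best answer:** Your stimulus also reaches the enzyme that reports on it, and a hampered reporter reads low whatever the biology does. Similarly, bafilomycin can erase the usual senescence stain from cells that otherwise remain senescent, probably by disabling the staining enzyme. Here the exposed enzyme is luciferase, and you risk discarding a good line.

At 30 minutes, this sensor's signal climbs between about 12.5 and 50 µM peroxide. Higher doses suppress it, probably by oxidative interference. Use 25 µM, or titrate twofold from 3 to 200 µM, since the ceiling may vary between lines. Treat a matched line carrying the nonbinding WWE mutation R163A alongside, and divide each line's signal by its vehicle value. Keep your line if it rises while the mutant stays flat.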